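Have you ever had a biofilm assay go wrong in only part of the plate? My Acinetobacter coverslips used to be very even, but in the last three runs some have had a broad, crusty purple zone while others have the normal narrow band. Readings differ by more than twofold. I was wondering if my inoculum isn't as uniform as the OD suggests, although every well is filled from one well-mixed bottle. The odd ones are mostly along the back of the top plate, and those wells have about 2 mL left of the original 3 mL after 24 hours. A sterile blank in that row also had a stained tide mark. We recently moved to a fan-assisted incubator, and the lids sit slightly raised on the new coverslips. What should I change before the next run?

This looks like evaporation, so humidify the plates and get the lids seated properly. Those wells have lost a third of their volume, and as the liquid level falls, medium and cells dry onto the glass in a broad band that takes up crystal violet. The tide mark on your sterile blank shows that you get staining without bacteria, and one well-mixed bottle makes the inoculum an unlikely cause.

I'd make these changes together:

- Fix the lid gap. Reposition the coverslips, or use shorter ones or deeper wells, so the lid sits flat while the glass still crosses the liquid surface.
- Put the plates in a lidded plastic box with wet paper towels, prewarmed and left unclamped for gas exchange.
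- Keep the box away from the fan outlet, and turn the fan down if you can. Avoid stacking, or put a water-filled dummy plate on top.
- Fill unused wells and any spaces between wells with sterile water. Vary strain positions between runs, with blanks at both front and back.

Before using cultures, run two plates of sterile medium and coverslips for 24 hours, one as before in the worst position and one with the changes. Weigh them before and after (1 mg lost is about 1 µL), check the back wells individually, and stain the coverslips. Aim for less than about 5% loss, or 0.15 mL per well, and nearly clean blanks. A narrow band on inoculated coverslips is normal, because Acinetobacter favours the air-liquid interface.

If the wells still dry out, use a humidified or non-fan incubator, or stand the coverslips in loosely capped 50 mL tubes. If volumes hold but blanks still stain, compare the new coverslips with the old batch and filter your crystal violet.

I'd repeat any important comparisons from those three runs. Subtracting the blank won't rescue them, because drying varied between wells and also concentrated the medium, changing how the cells grew.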